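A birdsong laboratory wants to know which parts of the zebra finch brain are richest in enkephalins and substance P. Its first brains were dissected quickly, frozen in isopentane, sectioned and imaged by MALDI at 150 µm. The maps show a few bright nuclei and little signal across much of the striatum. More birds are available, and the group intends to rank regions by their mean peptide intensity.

That ranking could mistake rapid breakdown for low abundance. Suppose a region initially contains an amount P₀ of peptide, which peptidases cleave at rate k for time t. In a simple model, the signal is

S = aP₀ exp(−kt),

where a is the detection efficiency. Because k varies between regions, equal handling times do not cancel the loss. Freezing merely interrupts t, which probably grows again during thaw-mounting. The remedy is to make k zero early and permanently.

Therefore, start heating each whole, unfrozen brain in a conductive stabilizer at 95 °C within a minute of decapitation, keeping that delay constant. Evacuate the holder, finish the structure-preserving program for fresh tissue, and then freeze for storage at −80 °C.

The model also supplies a check. If a fragment accumulates, its intensity divided by its parent's is proportional to exp(kt) − 1, so any shared sensitivity factor cancels. Calculate this ratio by region in heated and snap-frozen brains. Heating should raise parents and lower fragments. Since the supporting evidence comes from rats, confirm both preservation and morphology in finches before ranking anything.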